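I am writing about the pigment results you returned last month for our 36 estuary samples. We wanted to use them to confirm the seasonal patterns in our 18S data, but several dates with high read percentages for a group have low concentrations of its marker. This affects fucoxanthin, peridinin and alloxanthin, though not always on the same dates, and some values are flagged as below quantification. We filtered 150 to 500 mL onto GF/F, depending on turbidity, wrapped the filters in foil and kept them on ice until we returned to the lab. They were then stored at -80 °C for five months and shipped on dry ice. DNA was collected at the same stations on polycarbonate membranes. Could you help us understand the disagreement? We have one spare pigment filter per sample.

The likeliest explanation is that read percentages measure a group's share of gene copies, whereas pigments measure concentration. Your storage sounds appropriate. I would check these in order:

1. Compare each marker's ratio to chlorophyll a with that group's share of phototroph reads, since a large share can accompany little biomass.
2. Examine the taxa on mismatched dates. Dinoflagellates have very high 18S copy numbers and many lack peridinin, while some chrysophytes and cryptophytes are colourless. In fresh water, colourless cryptophytes may even be assigned to photosynthetic genera, so if alloxanthin still disagrees at your fresher stations, compare it with counts of chloroplast-bearing cryptophytes in any preserved water.
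3. Treat flagged values as below the limit rather than zero, and see whether they cluster in the 150 mL samples.

Please keep the spares frozen for now. If flags dominate, we could try a few in a smaller extraction volume, alongside well-matched controls. Next season, filter more water where possible and freeze filters in the field.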